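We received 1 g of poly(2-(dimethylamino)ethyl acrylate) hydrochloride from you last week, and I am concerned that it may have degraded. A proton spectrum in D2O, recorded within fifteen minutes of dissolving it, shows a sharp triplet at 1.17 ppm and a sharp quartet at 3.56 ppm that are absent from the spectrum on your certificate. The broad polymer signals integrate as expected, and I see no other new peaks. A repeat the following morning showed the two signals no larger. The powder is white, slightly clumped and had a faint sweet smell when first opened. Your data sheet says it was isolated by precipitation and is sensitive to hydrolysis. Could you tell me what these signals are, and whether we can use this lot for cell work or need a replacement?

Those signals match diethyl ether, most likely left from precipitation, which also fits the sweet smell. Ethanol has a similar triplet, but its quartet is near 3.65 ppm. Hydrolysis would release dimethylaminoethanol, giving a sharp singlet near 2.9 ppm and triplets near 3.3 and 3.9 ppm, so your spectra show no sign of degradation.

The lot should be suitable for cell work once dried:

1. Let the vial reach room temperature before opening, then break up the clumps and spread the powder thinly.

2. Dry it under high vacuum at room temperature for 12 to 24 hours. Do this before weighing out doses, as solvent and moisture add to the mass.

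3. Repeat the spectrum. The triplet integral divided by the polymer's N-methyl integral gives the ether per repeat unit, and 1 mol% is about 0.4% by weight.

4. If ether persists, dissolve the polymer in cold water adjusted to pH 3 to 4 with HCl and freeze-dry it promptly.

Store it desiccated at -20 °C and prepare solutions just before use, since it hydrolyses appreciably within hours in culture medium.

We're sorry the material didn't match its certificate. If the ether remains, or you would prefer not to dry it yourself, send us the lot number and spectrum so we can arrange a replacement.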